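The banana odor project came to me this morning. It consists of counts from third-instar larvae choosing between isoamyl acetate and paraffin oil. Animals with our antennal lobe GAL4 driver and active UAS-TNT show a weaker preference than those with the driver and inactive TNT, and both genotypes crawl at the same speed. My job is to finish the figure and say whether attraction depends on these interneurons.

So far I have only a genotype difference. The active strain might reduce attraction on its own, which neither inactive TNT nor normal crawling rules out. That is unestablished for this odor, so I will check.

I will cross both TNT lines to our background stock, titrate the odor on all three controls, and fix the lowest dose where they share a strong preference. Then I will rerun the four genotypes together. The figure can claim dependence, at that dose, only if silenced larvae fall significantly below both undriven active TNT and driven inactive TNT.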